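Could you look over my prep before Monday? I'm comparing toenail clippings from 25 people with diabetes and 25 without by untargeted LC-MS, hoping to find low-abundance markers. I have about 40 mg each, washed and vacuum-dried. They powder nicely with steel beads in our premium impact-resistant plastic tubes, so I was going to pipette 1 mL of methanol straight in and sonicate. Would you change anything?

Yes, change tubes before the methanol. Steel scores even premium plastic, and solvent then releases contaminants that can suppress your faint markers. Blank filtering won't bring those signals back.

Pour the dry nail powder, minus beads, into a clean, preweighed tube without scraping or rinsing. Reweigh, extract there, and divide every intensity by the transferred mass, which corrects for what you left behind.

The size of the benefit isn't established, so run milled blanks with and without the switch and compare their feature counts and total signal.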